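A parasitologist might expect that washing out hydroxyurea lets a liver fluke's stem cells divide again. After a long, high dose, the worm resumes growing, but dividing cells stay scarce, possibly having died. A gene that stays quiet can be wrongly dismissed as unrelated to them.

Neuroscientists meet something similar when they remove an inhibitory receptor subunit from adult mouse hypothalamic neurons. Intended to make the cells livelier, this can kill them over weeks, probably by overexcitation, so that a lesion masquerades as altered signalling. Each intervention does more harm than its interpretation allows.

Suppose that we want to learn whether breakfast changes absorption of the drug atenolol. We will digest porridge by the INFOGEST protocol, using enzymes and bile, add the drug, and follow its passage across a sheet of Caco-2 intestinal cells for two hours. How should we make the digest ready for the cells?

Again, living tissue must withstand a harsh treatment for the answer to mean anything, and its failure would look like a finding. With digest as the treatment and the sheet as the tissue, drug seeping through gaps would suggest that porridge improves absorption. Like the growing fluke, the sheet could seem well.

Removing the enzymes with a 10 kDa filter is no guarantee. Diluted tenfold, that filtrate can sharply reduce the sheet's electrical resistance while the MTT viability test stays normal. Use a 3 kDa filter, which generally protects the barrier at that dilution, possibly by retaining bile micelles and enzyme fragments. Fivefold dilution suits only some foods. Because laboratories disagree, test both digested porridge and digested water, requiring resistance and viability to remain at 80% or more of medium-only controls.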